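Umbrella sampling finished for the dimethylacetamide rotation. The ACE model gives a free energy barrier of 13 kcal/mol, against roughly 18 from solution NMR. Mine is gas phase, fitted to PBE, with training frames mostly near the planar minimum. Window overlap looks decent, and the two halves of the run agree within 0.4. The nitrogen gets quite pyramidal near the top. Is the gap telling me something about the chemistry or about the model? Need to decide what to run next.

Probably both. Solvent stabilizes the polar planar amide more than the twisted form, and the gas-phase barrier is roughly 15 to 16 kcal/mol. That explains about half your gap. For the rest, I'd suspect the fit first, since it has seen little of the barrier region. The pyramidal nitrogen is expected, because twisting breaks the conjugation. Your overlap and agreement between halves show precision, but can't vouch for the surface.

I'd hold off on more sampling and run these in order:

1. Test ACE against PBE. Take 100 to 200 frames across the windows, weighted toward the top, and calculate single points with your training settings. Plot the energy error against torsion. If ACE falls more than about 0.5 kcal/mol too low at the top relative to the minimum, add 300 to 500 twisted frames, refit and test on fresh ones. Before labelling those, check the energy reference. Subtracting the training mean leaves linear ACE without a deep binding well, which can let an unsampled barrier sag. If yours did that, refit with the one-body terms fixed to spin-polarized isolated-atom PBE energies and retest on the same frames. You'll probably still need twisted data for an accurate height.

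2. Test PBE itself. Optimize the minimum and both transition states, with the nitrogen lone pair syn and anti to the carbonyl, then run DLPNO-CCSD(T) single points with at least a triple-zeta basis. If the barrier moves by more than about 1 kcal/mol, relabel with a hybrid functional that matches better.

3. Check the coordinate. A single dihedral mixes rotation with pyramidalization, which can distort the barrier even with good overlap. Plot the nitrogen's out-of-plane angle against torsion in your existing runs. If it jumps between windows or sticks on one side, use a combination of the four dihedrals about the bond and bias pyramidalization too.

4. Estimate the solvent shift by repeating the stationary points with a continuum model of the NMR solvent. Water or alcohols may need explicit molecules to capture hydrogen bonding.

Compare with the experimental activation free energy at the same temperature, since an Arrhenius energy is a different quantity. If you land near 15 to 16 in the gas phase, the model is doing its job, and the remaining gap is chemistry.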